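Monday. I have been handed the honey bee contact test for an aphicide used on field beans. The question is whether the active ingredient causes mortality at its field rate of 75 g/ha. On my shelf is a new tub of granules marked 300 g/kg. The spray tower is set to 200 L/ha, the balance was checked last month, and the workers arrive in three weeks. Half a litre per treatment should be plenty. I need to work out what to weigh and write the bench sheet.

My first instinct is to weigh 0.625 g, but that takes the 300 on trust. Actual content can miss the label by a quarter or so in either direction. With a weak tub, I could weigh and spray perfectly and still clear a rate the bees never received. The evidence for that size of error is slim, so I need a figure for this tub.

First, and most important, I'll send three representative portions for validated chromatography against a certified standard. I'll look at recovery and replicate agreement, and request a repeat if anything is odd.

Second, I'll use mass (g) = 1000 × R × V ÷ (D × C), with rate R = 75 g/ha, volume V = 0.5 L, deposit D = 200 L/ha and C the assayed g/kg. Should C turn out to be 250, I would need 0.750 g.

Third, I'll sample every stirred solution as it enters the tower and have it analysed. A mismatch would point to settling, breakdown, or a preparation or assay slip. If there's a queue, I'll freeze aliquots with spiked stability controls and correct the rates later.

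Fourth, I'll promptly weigh sprayed discs before, during and after each series. I'm aiming for 2 µL/cm².

Fifth, I'll multiply measured g/L by measured L/ha. My conclusion rests on that delivered rate, and it must reach 75 g/ha.

For dose per bee, 10 × 75 × 1.05 cm² gives roughly 790 ng if I hit the target. That area is only an average for anaesthetised workers sprayed from one side, so I'll freeze extra bees straight after spraying in case we need product-specific residues.

If analysis falls through altogether, I'll ask for this lot's certificate of analysis, call the rates nominal and add a higher treatment to cover a shortfall.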